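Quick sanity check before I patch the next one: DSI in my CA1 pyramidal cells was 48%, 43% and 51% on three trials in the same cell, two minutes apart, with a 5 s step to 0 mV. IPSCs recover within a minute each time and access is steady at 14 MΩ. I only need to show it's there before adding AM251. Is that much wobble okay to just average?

Yes, average them. Those trials give 47% with a standard deviation of about 4 percentage points, which is tight for DSI. With no downward trend, full recovery and steady access, you have a good baseline. Count the mean as one observation for that cell, and go ahead and patch the next one.

Keep the same step and spacing for the antagonist, and use the same measurement windows throughout. AM251 at 2 to 5 µM is usual, with DMSO at or below 0.1% and matched in the control solution. It enters slices slowly, so allow 15 to 20 minutes before taking three more trials. You should see DSI largely disappear. Normalize each trial to the IPSCs just before its own step, since AM251 can increase the baseline if there is tonic CB1 activity.

If you haven't already, run a few cells for the same duration in vehicle to show that DSI doesn't simply run down. If cells won't hold that long, preincubate slices in AM251 for 30 to 60 minutes, keep it in the bath, and compare them with interleaved controls.

AM251 barely washes out and sticks to tubing, so use a fresh slice after each application and rinse the lines with ethanol and then water. Carryover can make DSI look weak in your next control cell.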